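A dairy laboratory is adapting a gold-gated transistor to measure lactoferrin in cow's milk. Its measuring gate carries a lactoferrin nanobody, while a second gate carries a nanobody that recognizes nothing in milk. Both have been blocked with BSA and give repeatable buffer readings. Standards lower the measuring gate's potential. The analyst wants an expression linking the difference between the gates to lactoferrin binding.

First condition both gates overnight at 4 °C with 10 nM lysozyme in 1× PBS. To see why, let binding lower the measuring gate by L. Passing milk proteins can lift the reference by R despite BSA, even though they rinse off. The difference is therefore −L − R, which overstates binding. Buffer gives R = 0, concealing the error. Conditioning pushes R toward zero in samples too, leaving −L. Few proteins have been tested, so confirm that lactoferrin-free matrix leaves the reference unmoved and that standards still register.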